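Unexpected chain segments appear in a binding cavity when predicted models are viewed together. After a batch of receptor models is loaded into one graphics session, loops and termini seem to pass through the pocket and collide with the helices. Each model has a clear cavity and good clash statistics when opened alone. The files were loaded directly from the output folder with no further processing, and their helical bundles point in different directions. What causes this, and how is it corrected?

The segments belong to other models displayed in the same space. Each prediction has an arbitrary position and orientation, so one model's loops can cross another's pocket on screen. The models themselves are fine and only need superposing.

1. Keep each file as a separate object and choose one as the reference.
2. Align the others on its transmembrane C-alpha atoms, using align in PyMOL or matchmaker in ChimeraX. Exclude loops and termini, which can skew the fit.
3. Color by model, then toggle through them or use a tiled view. Flexible ends may still overlap after alignment, which is harmless.

Save the aligned coordinates as separate files, and run cavity or clash calculations on one model at a time so that neighboring models aren't counted.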